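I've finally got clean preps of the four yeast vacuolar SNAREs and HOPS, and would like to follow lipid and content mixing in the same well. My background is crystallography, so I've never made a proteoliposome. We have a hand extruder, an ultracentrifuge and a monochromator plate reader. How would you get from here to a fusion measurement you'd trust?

I'd follow the Wickner lab's dual assay (Zucchi and colleagues), which uses detergent dialysis, so you won't need the extruder. Add GTP-loaded, membrane-anchored Ypt7 to your preps, since HOPS needs it for efficient tethering.

1. Dry a vacuolar mix of roughly 47% PC, 18% PE, 18% PI, 4% PS, 2% PA, 8% ergosterol and 1% each of cardiolipin, diacylglycerol and PI3P. Include 0.3% Marina Blue-PE in one batch and 1.5% NBD-PE in the other.
2. Dissolve in about 50 mM octyl glucoside. Add Nyv1 to one and the three Q-SNAREs to the other at 1:2,000 protein:lipid, with Ypt7 at 1:4,000 in both.
3. Add 4 µM biotinylated phycoerythrin to one and 4 µM Cy5-streptavidin to the other. Dialyse overnight, cold and dark.
4. Float through Histodenz, assay phosphate and check incorporation on a gel.
5. Mix 0.25 mM lipid of each at 27 °C with 5 µM unlabelled streptavidin to mask leakage, then add 50 to 100 nM HOPS.
6. Read Marina Blue quenching (370/465 nm) and content FRET (565/670 nm) for 30 minutes. Normalise contents against Thesit-lysed wells without unlabelled streptavidin.

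Trust it when both signals require HOPS and Nyv1 across three preparations. Before quoting an extent of fusion, also run a matched pair with the probes swapped. Lipid signals can depend on which side carries the dyes, and the content signal might too, though that is uncertain for vacuolar SNAREs. Report both orientations, and if they disagree, treat neither as the amount fused.

If nothing happens, substitute 2 to 4% PEG 8000 for HOPS to test the SNAREs alone. Putting all four SNAREs on both membranes suits recycling studies, but requires Sec17, Sec18 and ATP.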